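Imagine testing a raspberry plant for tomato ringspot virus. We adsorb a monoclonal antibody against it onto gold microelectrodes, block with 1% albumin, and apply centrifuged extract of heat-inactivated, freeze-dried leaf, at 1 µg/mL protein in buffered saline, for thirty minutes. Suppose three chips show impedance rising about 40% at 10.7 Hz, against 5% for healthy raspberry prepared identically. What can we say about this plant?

At 10.7 Hz, I am mostly measuring the electrode interface, so anything that coats it could raise the impedance. My first question is whether leaf proteins or phenolics could produce this rise without the virus. The healthy raspberry extract gives me a measure of that background, about 5%, with the same preparation and protein loading. A stressed plant may have different sap, but it would need to produce eight times the response on an albumin-blocked surface at only 1 µg/mL protein. That seems unlikely, and dilution in buffered saline should also make differences in pH and conductivity small.

Could another virus bind instead? The healthy control cannot exclude that, but a monoclonal antibody would need to find a closely matching epitope. Unrelated raspberry viruses are unlikely to supply one, and even other nepoviruses are generally serologically distinct. With no evidence that this antibody cross-reacts, I regard that as a minor possibility.

I also wonder whether heating and freeze-drying could damage the epitope. That would chiefly weaken a true signal, so it would concern me more after a negative result. It does not explain a strong rise that is absent from identically treated healthy leaf.

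I would conclude that the extract very probably contains tomato ringspot virus antigen and that the plant is infected. The 40% rise does not give me a virus concentration without calibration. If certification or destruction of stock depended on the result, I would confirm it by RT-PCR on fresh leaf, expecting a positive.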